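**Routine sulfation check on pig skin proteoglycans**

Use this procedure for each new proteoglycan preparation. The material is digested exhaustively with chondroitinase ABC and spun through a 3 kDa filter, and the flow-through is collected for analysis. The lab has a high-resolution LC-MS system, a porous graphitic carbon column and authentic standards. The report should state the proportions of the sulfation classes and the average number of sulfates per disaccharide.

Use the standard negative-mode assay. Negative mode is an unnecessary expense when trimmed chains remain on peptides that need identifying, because gentle positive nanospray appears to preserve most precursor sulfate while HCD supplies the sequence. In this preparation the core protein and its linkers stay on the filter. The flow-through contains free disaccharides, so there is nothing to sequence and no reason to change polarity.

1. **Prepare an enzyme-only blank and a dilution series of standards.** The blank reveals background, and the standards are needed because disaccharides differ in response.

2. **Add the same amount of internal standard to every vial.** This corrects for variation in injection and spray.

3. **Separate on the carbon column with a volatile ammonium buffer and an acetonitrile gradient.** These sugars are too polar for ordinary C18 retention. Confirm that the most sulfated standard elutes, since carbon can hold it strongly.

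4. **Acquire negative ions with a soft source.** The acidic sugars deprotonate readily, and low activation limits sulfate loss.

5. **Extract m/z 378.104, 458.061 and 538.018.** These are the singly charged unsaturated disaccharides with zero, one and two sulfates. Include m/z 268.505, because the disulfated form can carry two charges.

6. **Assign peaks by the standards' retention times.** Isomers share a mass, and any source fragment appears at its parent's retention time. Sum anomer peaks where they separate.

7. **Convert areas to moles using each calibration curve.** Dividing each amount by the total gives its mole fraction without response bias.

8. **Calculate average sulfation as f₁ + 2f₂.** Here f₁ and f₂ are the monosulfated and disulfated fractions. Add three times the trisulfated fraction if any is present.

Report the result as an average for the preparation, because digestion removes the link between each disaccharide and its protein.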